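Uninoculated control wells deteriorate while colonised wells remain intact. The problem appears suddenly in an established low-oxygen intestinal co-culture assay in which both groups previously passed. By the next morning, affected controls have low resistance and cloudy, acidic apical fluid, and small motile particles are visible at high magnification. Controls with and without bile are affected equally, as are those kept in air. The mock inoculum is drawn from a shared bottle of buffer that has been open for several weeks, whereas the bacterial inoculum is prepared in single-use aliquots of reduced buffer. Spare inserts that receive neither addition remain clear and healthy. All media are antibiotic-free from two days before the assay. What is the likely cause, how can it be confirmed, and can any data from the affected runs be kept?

The shared mock buffer is almost certainly contaminated with bacteria, since only wells receiving it deteriorate.

- To confirm, Gram stain and plate the buffer and affected apical fluid on blood agar, aerobically and anaerobically. Compare old and fresh buffer on spare inserts overnight. If the buffer is clean, check tips and reservoirs used only for controls.
- Replace the bottle, discard affected cultures and clean the chamber. Prepare future mocks from the same single-use reduced buffer as the inoculum.
- Exclude affected controls and every comparison relying on them, and repeat those experiments. Pre-inoculation measurements and untouched inserts remain valid. Colonised wells that never received the buffer can be reported descriptively. Review all runs since the bottle was opened, because low-level contamination may precede visible failure.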